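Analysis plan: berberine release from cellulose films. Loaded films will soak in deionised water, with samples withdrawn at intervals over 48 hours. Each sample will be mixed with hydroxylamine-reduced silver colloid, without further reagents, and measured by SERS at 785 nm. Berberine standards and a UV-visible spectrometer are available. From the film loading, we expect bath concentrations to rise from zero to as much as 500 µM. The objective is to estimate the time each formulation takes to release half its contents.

Every sample will be read at more than one dilution, because a single intensity can correspond to two concentrations. Berberine aggregates this colloid itself, giving no detectable signal at 0.1 µM final concentration, a sharp maximum near 1 µM and a plateau several times lower at 10-100 µM. A straight calibration would make late, concentrated samples look depleted and distort the release times.

1. Map the response. Standards will cover 0.1 to 100 µM final concentration in decades, with extra points between 0.1 and 5 µM. Every mixture will contain one volume of solution and nineteen of colloid from one batch, so a 20 µM bath gives 1 µM.
2. Fix the readout. We will measure immediately after mixing and integrate 1242-1308 cm⁻¹, allowing for 5-10% repeat scatter. Several normalised bands will be compared to check that reorientation is unlikely to explain the curve.
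3. Confirm the peak. Extinction spectra of equal age should show the strongest band near 700 nm at the best concentration. Aggregation alone will not qualify a mixture, since overdosed ones also aggregate. Monolayer estimates are too uncertain to set the range.
4. Dilute the unknowns. Each will be run neat and in twofold steps in fresh colloid. A signal that rises or stays level on dilution will not be quantified at that step. We will continue past the maximum and use only readings on the calibrated low-concentration side, seeking agreement between two dilutions. Samples undetectable throughout will be reported as below detection.
5. Calculate release. Final concentrations will be multiplied by twenty and by the predilution factor. After correcting for withdrawn volume, we will interpolate the time to half release.

The expected peak position rests on coarse evidence in plain water. Material leaching from the films could shift or remove it, so we will repeat the standards in water from unloaded films and use that calibration if it differs.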